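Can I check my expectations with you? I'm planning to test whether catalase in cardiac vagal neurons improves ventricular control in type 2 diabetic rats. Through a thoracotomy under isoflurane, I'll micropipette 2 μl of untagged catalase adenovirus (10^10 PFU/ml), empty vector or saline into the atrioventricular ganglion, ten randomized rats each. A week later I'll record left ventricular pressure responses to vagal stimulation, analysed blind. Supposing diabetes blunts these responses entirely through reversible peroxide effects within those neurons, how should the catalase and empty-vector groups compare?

One thing to weigh is vector escaping into neighbouring muscle. Some probably will, but you are placing just 2 μl, or 2 × 10^7 PFU, in an epicardial fat pad, and a replication-deficient vector will not spread by multiplying. To alter left ventricular pressure responses directly, it would have to transduce a substantial part of the ventricle, whereas leakage should reach mainly a small patch of nearby atrium. Under your assumption, the defect is also neuronal, so muscle catalase would have little to correct.

The other question is whether enough neurons receive the enzyme. Direct injection at this dose should reach a useful share of such a small ganglion, and expression should be strong at one week. Peroxide also crosses membranes, so transduced cells can partly protect their neighbours. Incomplete coverage would reduce the rescue without abolishing it.

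I would expect the catalase group to show clearly larger left ventricular pressure responses to vagal stimulation than the empty-vector group, moving towards normal, though not necessarily all the way. Empty-vector rats should remain blunted, much like saline rats, and that comparison will reveal any effect of the virus itself. You would need non-diabetic rats only to say how complete the recovery is.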